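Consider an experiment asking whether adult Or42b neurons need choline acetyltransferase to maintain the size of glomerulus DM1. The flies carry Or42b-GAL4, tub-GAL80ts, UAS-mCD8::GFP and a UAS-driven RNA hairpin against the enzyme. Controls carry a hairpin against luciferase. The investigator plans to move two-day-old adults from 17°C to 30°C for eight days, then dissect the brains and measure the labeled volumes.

Volume data of this kind arise when warming inactivates GAL80ts, freeing GAL4 to express both the effector and a membrane marker. The outline being measured consists of labeled axons, so it reflects their health as well as any remodeling.

That becomes a problem when the effector is tetanus toxin light chain, which can damage axons, most readily in young adults and at high expression. Toxin experiments therefore call for about eight adult days at 17°C, followed by roughly four at 27.5°C.

Here the effector is a hairpin, and the flies make no toxin. The reason for that precaution is absent, and eight days at 30°C is a workable RNAi schedule. Cooler, briefer induction could leave too much enzyme, since existing protein takes time to turn over.

Proceed as planned. Shift both genotypes together, verify the knockdown, and outline DM1 with the sample identities hidden. Compare raw volumes between knockdown and control flies, counting each animal once. Confirm any difference with a second, nonoverlapping hairpin.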